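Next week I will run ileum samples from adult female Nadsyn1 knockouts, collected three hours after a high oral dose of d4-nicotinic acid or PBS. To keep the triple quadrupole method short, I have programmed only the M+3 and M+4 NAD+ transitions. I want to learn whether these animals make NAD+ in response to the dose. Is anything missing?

Add M+0 through M+2, calibration standards, and both ribosides described below. BST1 can turn labeled nicotinic acid riboside into unlabeled nicotinamide riboside by substituting tissue nicotinamide for its base. That feeds NAD+ without the synthetase, and your current transitions would miss it.

Correct for natural abundance, calculate amounts per tissue weight, and subtract PBS means from dosed means, with confidence intervals. Let summed NAD+ decide whether the mice responded. If M+0 explains the increase and both riboside species rise, exchange is the likely route. Support in animals is limited, so verify BST1's role by additionally removing it.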